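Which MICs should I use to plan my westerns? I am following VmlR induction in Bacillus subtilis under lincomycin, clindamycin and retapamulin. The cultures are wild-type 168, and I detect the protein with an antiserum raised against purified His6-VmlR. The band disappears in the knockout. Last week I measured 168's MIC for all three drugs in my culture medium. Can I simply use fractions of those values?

Set each drug's dose series from the MIC you measured last week. Those values describe the very strain you will be blotting, in the same medium, so they are the right reference.

Extra validation is needed when the cells make a tagged version of a resistance protein. The added residues can weaken protection against one antibiotic while sparing its analogue, and you would then compare the parent, tagged strain and knockout on each drug. Your His6 was only on the antigen used to raise the serum. The growing cells make native VmlR, so there is no tagging cost to measure.

Go ahead with an untreated culture and a broad range of subinhibitory concentrations for each antibiotic. Record optical density, harvest at matched times and load equal amounts of total protein, keeping the signal within the blot's linear range. Include low doses, because induction can fade once translation and growth are inhibited. Choose a concentration for each drug that gives a clear band while the culture still grows well, and keep a knockout lane as your specificity control.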